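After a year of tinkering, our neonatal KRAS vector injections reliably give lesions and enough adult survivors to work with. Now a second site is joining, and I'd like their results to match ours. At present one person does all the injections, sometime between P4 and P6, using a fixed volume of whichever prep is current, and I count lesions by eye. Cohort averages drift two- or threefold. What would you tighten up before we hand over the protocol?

I'd fix the dose and the injection age first, since those probably explain most of your drift. Lesion count probably scales roughly with dose, so a twofold difference between preps could double it. Make one large lot for both sites, titre it by ddPCR in one lab, and store single-use aliquots at −80°C. Dose in genome copies per gram, matching your best cohorts, and dilute serially in PBS with 0.001% Pluronic F-68 to limit losses to plastic. Test each replacement lot against the old one in split litters, at a third, one and three times your dose, because equal titres don't guarantee equal potency.

Choose P5, with the day of birth defined as P0, and set an acceptable weight range. Standardise litters to six to eight pups, use the same strain source, and fix the collection age and humane endpoints. Record early deaths, since counting only survivors hides the worst disease.

Next, write down what counts as a lesion, including minimum size and how to handle merged ones. Count blind on images taken at fixed section intervals, and have both sites score the same twenty images. Recounting a few old high and low cohorts blind will show how much drift is just scoring.

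Film your injector, specify the route, needle, volume and speed, and have the newcomer practise with dye. Then run about three litters per site, with agreed limits for lesion count and survival, comparing litter means. Save a piece of brain for vector genome qPCR, so you can tell whether any mismatch comes from delivery or biology.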